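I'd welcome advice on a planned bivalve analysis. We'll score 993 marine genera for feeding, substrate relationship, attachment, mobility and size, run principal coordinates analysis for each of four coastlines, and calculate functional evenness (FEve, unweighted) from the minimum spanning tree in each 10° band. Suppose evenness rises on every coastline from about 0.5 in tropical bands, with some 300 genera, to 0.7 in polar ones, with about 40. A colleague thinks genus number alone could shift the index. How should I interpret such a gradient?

Unweighted FEve measures how equal the branches of the minimum spanning tree are. It is scaled from 0 to 1 at any richness, but that does not make its expected value independent of richness. Four of your five traits are categorical, so genera form clusters within which only size differs. With 300 genera, most branches are tiny links inside crowded clusters, alongside some long jumps between them, which gives low evenness. With 40, there are fewer near-duplicates and branch lengths tend to be more alike.

Your colleague is therefore right. Random thinning alone could plausibly produce a rise like yours, and agreement among coastlines is no safeguard, since all four share the fall in richness.

For each band, draw the same number of genera at random from that coastline's pool, say 999 times, keeping the ordination fixed. Then plot observed FEve minus the null mean, divided by the null standard deviation, against latitude. A rise that persists would support more regular spacing of polar genera. Until then, the raw gradient cannot be read as more than an effect of having fewer genera.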